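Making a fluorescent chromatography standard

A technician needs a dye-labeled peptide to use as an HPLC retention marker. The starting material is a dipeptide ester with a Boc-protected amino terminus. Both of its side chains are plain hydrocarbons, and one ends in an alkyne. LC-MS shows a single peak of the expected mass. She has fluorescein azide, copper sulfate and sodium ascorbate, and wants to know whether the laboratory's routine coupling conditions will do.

Use the routine copper and ascorbate conditions. Dissolve the dipeptide and a slight excess of azide in degassed aqueous DMF, add 0.1 equivalent of copper sulfate and 0.4 equivalent of fresh sodium ascorbate, and stir under argon. After two hours, check by LC-MS for a dye-absorbing peak whose neutral mass equals the two reactant masses added together. Purify on C18 once the alkyne is consumed.

Extra care is needed when a peptide binds transition metals, as caspofungin does. Such a molecule can fail to couple even with its amines protected, probably because its crowded hydroxyl and amide groups capture the catalyst. In that case, a ligand such as 2,2′-bipyridine belongs in the first attempt. This dipeptide, however, has only hydrocarbon side chains and a single peptide bond. It offers no comparable binding pocket, so there is no reason to expect it to withhold copper.

Experience with ligand requirements varies among laboratories, so let the LC-MS check confirm the choice. If this reaction is sluggish, look first for old ascorbate or an air leak.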